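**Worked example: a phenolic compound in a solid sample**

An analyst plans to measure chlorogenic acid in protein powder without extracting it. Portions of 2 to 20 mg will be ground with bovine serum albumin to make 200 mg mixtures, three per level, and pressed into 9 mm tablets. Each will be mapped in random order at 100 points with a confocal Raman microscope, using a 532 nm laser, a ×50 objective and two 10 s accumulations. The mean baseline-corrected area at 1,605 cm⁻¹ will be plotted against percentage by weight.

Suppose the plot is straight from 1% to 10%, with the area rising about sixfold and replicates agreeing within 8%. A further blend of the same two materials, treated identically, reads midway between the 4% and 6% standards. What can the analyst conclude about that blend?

The reading depends on whether the area at 1,605 cm⁻¹ tracks chlorogenic acid in the same way in the blend as in the standards. Albumin is present in 9- to 99-fold excess, and its phenylalanine and tyrosine rings scatter at about 1,605 to 1,615 cm⁻¹, so it could hide or mimic the analyte band. However, those residues make up a small part of the protein, whereas the conjugated caffeoyl group of chlorogenic acid is a strong Raman scatterer.

The calibration shows how large the overlap is. A tenfold rise in concentration gives a sixfold rise in area, so if the area is proportional to the percentage plus a constant b, then (10 + b)/(1 + b) = 6 and b is about 0.8. The background is thus equivalent to roughly 0.8% chlorogenic acid. Even if all of it comes from albumin, it supplies only about a seventh of the signal at 5%, and the fitted line already accounts for it. It would bias the result if the line were forced through zero or the blend contained a different protein, but this blend is read between standards made from the same materials.

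Uneven mixing could also matter, because a confocal spot may sample individual grains. Averaging 100 points reduces that variation, and the straight plot and agreement within 8% show that sampling is adequate. An 8% variation in area near the middle of the range corresponds to roughly 0.5 percentage points, smaller than the distance to either neighbouring standard.

The analyst can conclude that the blend contains about 5% chlorogenic acid by weight, or about 10 mg in a 200 mg tablet, with a rough uncertainty of half a percentage point.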